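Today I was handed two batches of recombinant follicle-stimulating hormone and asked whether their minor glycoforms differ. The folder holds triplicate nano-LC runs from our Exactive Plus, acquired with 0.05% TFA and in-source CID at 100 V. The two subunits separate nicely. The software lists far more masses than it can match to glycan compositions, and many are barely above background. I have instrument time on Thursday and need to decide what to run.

I am tempted to assume that 100 V knocked off any TFA, but on this instrument it may have removed none. I will search the unmatched masses for steps of 113.993 Da.

My priority for Thursday is All Ion Fragmentation at 10 eV. That sounds weaker, but it happens in the gas-filled collision cell, and the numbers aren't comparable. It should return most adduct signal to the parent peaks.

I won't bother with half-strength TFA or an acid mixture, as both still form adducts. I will try 0.05% difluoroacetic acid as the only additive, with the cell on. That should be cleanest, though if my subunits overlap badly I will stay with TFA.

For a large, a moderate and a faint glycoform, I'll add up the three tallest isotopes in each condition's three best charge states. Doing likewise for one to three attached acids (96.002 Da each for difluoroacetic acid) gives my adduct ratios. The winner is whichever condition shows the most clean glycoforms above 10,000 in three injections out of three.

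This rests on little evidence, so I need cell-off controls, which will also expose extra sialic acid loss (291.095 Da). My compositions will remain proposals.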